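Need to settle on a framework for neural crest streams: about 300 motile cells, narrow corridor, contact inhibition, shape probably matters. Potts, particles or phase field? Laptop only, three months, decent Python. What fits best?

I'd use Potts, in CompuCell3D. It gives you deformable cells and explicit contacts, lets you write contact inhibition in Python, and should run 300 cells in 2D in minutes on a laptop.

1. In month one, build the corridor from frozen cells and fit single-cell speed and persistence. Start with about 100 pixels per cell, area and perimeter constraints, and a polarity vector driving each cell. Add a connectivity constraint before fitting, since driven cells can otherwise fragment and pass through each other, inflating speed in a crowded corridor.
2. In month two, add contact inhibition by turning polarity away from contacts, and calibrate it on two-cell collisions. Then scale up, feeding cells in at one end and checking that they stay whole. If the stream disperses too much, try co-attraction through a secreted signal.
3. In month three, sweep corridor width and inhibition strength with 10 to 20 seeds each, including a control without inhibition. Compare stream speed, neighbour alignment and cell elongation with your data.

Particles are better if shape proves secondary or you need thousands of runs for fitting. Phase field is worthwhile when detailed protrusion mechanics is the question, but at 300 cells it would strain both your laptop and your deadline.

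Test early whether shape matters by making the cells rounder and stiffer, rematching their speed, and seeing whether the stream changes. Keep your Python code looping over cells rather than pixels, or it will dominate the run time.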